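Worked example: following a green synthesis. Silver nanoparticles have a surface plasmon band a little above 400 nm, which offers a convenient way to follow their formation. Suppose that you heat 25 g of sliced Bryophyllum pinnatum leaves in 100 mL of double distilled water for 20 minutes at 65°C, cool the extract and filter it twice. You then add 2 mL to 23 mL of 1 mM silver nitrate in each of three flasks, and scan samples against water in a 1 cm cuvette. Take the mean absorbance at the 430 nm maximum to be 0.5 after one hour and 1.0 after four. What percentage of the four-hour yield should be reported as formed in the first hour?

The simple ratio is 0.5 divided by 1.0, but I first want to know whether absorbance here is proportional to the silver formed. The scans are against water, so anything else absorbing at 430 nm is included. Silver nitrate is no concern, since silver ions are colourless and nitrate absorbs only in the ultraviolet.

The extract deserves a little arithmetic. These are watery, succulent leaves, extracted gently, filtered twice and then diluted 12.5-fold. Their phenolics absorb mainly below 400 nm, so I would roughly estimate a background of a few hundredths, perhaps 0.1. Subtracting 0.05 from both readings gives 47%, and subtracting 0.1 gives 44%. To pull the answer down to a third, I would need a background of 0.25, meaning an absorbance above 3 in the undiluted extract. That would be a deeply coloured liquid, which is unlikely from this preparation. A scan of 2 mL of extract in 23 mL of water would supply the small correction.

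I also wonder whether the particles change enough to alter the absorbance per silver atom. Substantial growth or aggregation would shift and broaden the band, but the maximum is at 430 nm at both times. For small particles with a steady band position, peak height is a reasonable measure of the amount of metal, and both readings are within a spectrophotometer's normal linear range. Nor does the reaction need to have finished, because the comparison is with the four-hour yield and not with all the silver supplied.

I would report that about 50% of the four-hour yield formed in the first hour, as estimated from the plasmon absorbance.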